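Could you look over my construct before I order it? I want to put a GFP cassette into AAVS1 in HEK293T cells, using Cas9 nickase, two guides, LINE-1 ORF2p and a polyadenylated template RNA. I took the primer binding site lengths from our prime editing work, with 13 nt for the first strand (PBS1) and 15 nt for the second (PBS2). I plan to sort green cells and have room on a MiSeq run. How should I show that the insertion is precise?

Lengthen both binding sites to about 30 nt before ordering. A perfect short match does not fix where ORF2p starts. The enzyme prefers poly(A) and tolerates mismatches, so the genomic flap can apparently prime on the tail, even if it is not T-rich. Your present design could leave about half the PBS1 reads faulty while PBS2 is over 95% clean, and the faulty cells would still glow. At 30 nt, you can hope for roughly 80% clean PBS1 reads with similar insertion efficiency. Avoid 50 nt, which can lower efficiency.

Then check the product as follows.

1. Amplify and sequence each junction separately, from independent transfections. Keep gel cuts and analysis windows wide enough for insertions of tens of bases and deletions of 40–80 bp, or you will discard errors before counting them.

2. For each junction, calculate accuracy as indel-free reads divided by all quality-passing reads for that junction.

3. Align the commonest faulty alleles to the whole RNA, tail included. Tail priming inserts the stretch between PBS1 and the tail, often with an A/T run or a second copy of PBS1. Tally deletions separately, since they may have another cause.

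4. If tail-derived insertions dominate, try a somewhat longer PBS1. If other errors persist, change guides. Judge each design on both accuracy and insertion rate.

5. After any redesign, sequence both ends again, because payload deletions can appear beside PBS2. Confirm that the cassette is intact with long reads spanning the insertion.

The evidence on length is narrow and does not separate the effects of the two sites. Tail priming is itself an inference from junction sequences and the enzyme's biochemistry. Loci also differ, with some exceeding 95% accuracy at 30 nt, so run your original design alongside to see what you gain.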